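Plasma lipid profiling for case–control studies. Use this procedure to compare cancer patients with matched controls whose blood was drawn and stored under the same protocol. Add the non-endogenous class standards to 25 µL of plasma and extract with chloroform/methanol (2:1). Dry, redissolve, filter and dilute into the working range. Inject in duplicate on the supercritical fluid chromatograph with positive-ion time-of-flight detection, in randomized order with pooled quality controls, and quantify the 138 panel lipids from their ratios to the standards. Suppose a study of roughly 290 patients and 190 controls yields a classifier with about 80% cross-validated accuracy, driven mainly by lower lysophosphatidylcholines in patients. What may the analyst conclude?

The first consideration is whether the platform could manufacture the difference. Extraction recovery and ionization efficiency vary among lipids, and one standard per class does not correct perfectly for chain length or unsaturation. Such errors affect absolute concentrations, but they apply to patients and controls alike. To create a classifier, they would have to track disease status. Randomized injection breaks that link for drift, and pooled controls reveal instability. Patient plasma could suppress ionization differently, but this chromatography typically separates lipids by class, so lysophosphatidylcholines elute close to their standard and share its suppression. Any residual bias is unlikely to approach the size needed for 80% accuracy.

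Handling deserves a thought because lysophosphatidylcholines accumulate when plasma stands warm, so longer delays for controls would mimic the finding. Both groups were drawn and stored under the same protocol, however, which leaves no particular reason to expect a systematic difference. Lower levels are also biologically plausible, since they commonly accompany inflammation and weight loss.

The analyst may conclude that plasma lipid profiles really differ between these patients and their matched controls, chiefly through lower lysophosphatidylcholines, and that the difference supports moderate discrimination. With 480 subjects, about 80% cross-validated accuracy is well above the 60% obtained by calling everyone a patient, provided duplicate injections stay together in the folds. The finding is an association with having cancer, and specificity against other illnesses or usefulness in screening would require further cohorts.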